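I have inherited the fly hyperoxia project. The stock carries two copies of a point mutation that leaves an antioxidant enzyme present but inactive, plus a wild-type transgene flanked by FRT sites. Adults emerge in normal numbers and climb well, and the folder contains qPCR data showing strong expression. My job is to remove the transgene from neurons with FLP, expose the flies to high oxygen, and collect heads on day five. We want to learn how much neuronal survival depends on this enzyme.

First I need a cross that gives me siblings with one endogenous wild-type allele. Heterozygous transgene carriers without FLP will be my reference. Using the existing stock would be quicker, but climbing in room air tells me little about its reserve in high oxygen. It could be a weak mutant, and comparing it with the deleted flies would make the enzyme seem less important than it is.

The qPCR doesn't settle this, since a large excess of message can produce very little extra enzyme. I'll blot heads and calculate R, the total enzyme relative to flies lacking the transgene. Then (R − 1)/R estimates the functional share in homozygotes, provided the mutant protein level hasn't shifted. Anything well under half would worry me, although I know of no safe cutoff.

Next I'll run homozygous and heterozygous carriers, with and without FLP, through all five days, following stress responses, neuronal death, and survival. Collection must precede the decline of the frailest group. This transgene may prove fully adequate, but I'll analyze the rescued stock separately and let that pilot decide.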